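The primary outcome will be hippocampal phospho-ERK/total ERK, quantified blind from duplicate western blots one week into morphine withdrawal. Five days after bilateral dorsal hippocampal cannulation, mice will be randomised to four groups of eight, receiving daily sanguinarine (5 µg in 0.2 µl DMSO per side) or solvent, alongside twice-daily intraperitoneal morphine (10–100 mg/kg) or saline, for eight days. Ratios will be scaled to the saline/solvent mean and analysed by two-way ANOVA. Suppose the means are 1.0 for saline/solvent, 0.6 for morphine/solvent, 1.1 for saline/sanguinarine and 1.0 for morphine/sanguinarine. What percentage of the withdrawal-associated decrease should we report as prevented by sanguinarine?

The phospho-ERK/total ERK ratio tracks the share of ERK that is phosphorylated, and scaling expresses each group relative to mice given neither drug. Because sanguinarine can shift this ratio on its own, the factorial design measures the withdrawal effect twice, comparing each morphine group with the saline group that received the same infusion.

Cannulation and repeated DMSO could themselves alter ERK signalling, but all four groups have the same surgery, solvent volume and schedule, so that effect is already in the reference values. To distort the estimate, it would have to differ between groups, which randomisation and identical handling give us little reason to expect.

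With solvent, withdrawal lowers the ratio from 1.0 to 0.6, a decrease of 0.4. With sanguinarine, it lowers the ratio from 1.1 to 1.0, a decrease of 0.1. The fraction prevented is therefore (0.4 − 0.1)/0.4, or 75%. Although the morphine/sanguinarine mean equals the saline/solvent mean, calling this complete prevention would count the 0.1 rise that also occurs without morphine.

The difference of 0.3 between the two decreases is the morphine × sanguinarine interaction, which the two-way ANOVA will test. We will present it with its 95% confidence interval and all four group means, since significance depends on the variation between mice. We will report that sanguinarine prevented an estimated 75% of the withdrawal-associated decrease.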